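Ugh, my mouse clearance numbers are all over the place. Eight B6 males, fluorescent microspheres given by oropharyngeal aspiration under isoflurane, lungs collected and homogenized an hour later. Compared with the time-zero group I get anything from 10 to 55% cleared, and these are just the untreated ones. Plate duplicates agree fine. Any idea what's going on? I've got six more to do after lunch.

My best bet is uneven delivery. With aspiration, each mouse swallows a different share of the dose, and against a separate time-zero group, beads that never reached the lung count as cleared. Depth varies too, and beads reaching the alveoli barely clear in an hour. Your duplicates only show that the plate step is fine.

Look at the individual time-zero values over lunch. If they scatter about as much as the one-hour values, delivery or recovery is the problem. If they're tight, suspect deposition depth, followed by differences in how cold or sleepy the mice stayed.

For this afternoon, keep the same volume if the six must match this morning's. Vortex the beads before every dose, use the same isoflurane exposure and board angle, and keep the tongue out and nose covered until the liquid is gone and a few more breaths have passed. Recover the mice somewhere warm, stagger them to get exactly 60 minutes, and note any sputtering before seeing the results. Cut the airway at the same landmark each time and homogenize the whole lung. Don't spin out the debris while the beads are intact, since they pellet with it. Spiking a known dose into spare lungs will check recovery.

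Also save the trachea and larynx, and the esophagus, stomach and small intestine. These help account for the dose, though at an hour gut signal can't distinguish swallowed from cleared beads. At time zero it can, so if the six are spare untreated mice, I'd take three immediately. If they're precious treated ones, I'd hold them until dosing is consistent.

Next time, co-house and dose both time points in the same session. If the scatter persists, switch to a radiolabeled tracer and image each mouse from time zero, so that it serves as its own baseline.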